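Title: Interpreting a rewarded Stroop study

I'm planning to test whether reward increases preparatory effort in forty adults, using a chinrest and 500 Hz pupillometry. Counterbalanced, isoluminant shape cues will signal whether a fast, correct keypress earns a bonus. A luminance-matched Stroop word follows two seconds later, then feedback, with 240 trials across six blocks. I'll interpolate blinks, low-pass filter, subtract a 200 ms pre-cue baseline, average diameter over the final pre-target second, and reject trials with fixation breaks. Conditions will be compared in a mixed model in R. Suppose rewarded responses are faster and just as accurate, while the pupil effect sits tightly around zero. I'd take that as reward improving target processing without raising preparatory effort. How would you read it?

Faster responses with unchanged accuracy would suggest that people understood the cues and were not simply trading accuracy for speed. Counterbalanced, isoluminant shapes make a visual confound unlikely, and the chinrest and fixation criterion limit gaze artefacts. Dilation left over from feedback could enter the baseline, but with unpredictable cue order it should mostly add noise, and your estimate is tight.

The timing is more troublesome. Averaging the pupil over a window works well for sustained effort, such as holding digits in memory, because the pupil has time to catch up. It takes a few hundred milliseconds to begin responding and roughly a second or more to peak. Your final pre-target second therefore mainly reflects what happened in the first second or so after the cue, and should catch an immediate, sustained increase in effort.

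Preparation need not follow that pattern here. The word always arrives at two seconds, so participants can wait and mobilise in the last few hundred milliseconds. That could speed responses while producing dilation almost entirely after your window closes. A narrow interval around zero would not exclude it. What would late preparation leave in the trace before the word can have any effect? A sluggish signal changes its rate of rise before it builds up much difference in level. Rewarded trials could therefore be climbing more steeply at word onset while their average over the preceding second is almost unchanged. A slope would also be unaffected by subtracting a baseline taken two seconds earlier. The lag even helps here, because a luminance-matched word should take roughly 400 ms to evoke a cognitive dilation, so the samples just after onset still mainly reflect preparation.

I would make one change, to the analysis. Fit a straight line to each cleaned trace from about 700 ms before the word to 300 ms after it, fixing that window before comparing conditions, and put those slopes into your mixed model, with mean diameter as a secondary measure. A steeper rise on rewarded trials would point to greater preparation despite the null in size. A tight null in slope too would make your interpretation more credible, though it would not prove it. Until then, I would conclude only that reward speeds responses.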